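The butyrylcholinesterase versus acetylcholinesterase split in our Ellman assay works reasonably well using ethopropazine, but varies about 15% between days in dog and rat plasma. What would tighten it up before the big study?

I'd start by standardizing the ethopropazine step, because it is a reversible inhibitor and small concentration changes shift the split. Use single-use, light-protected stock aliquots, matched solvent and a fixed 10 minute preincubation. About 20 µM is usual, but titrate it once in each species and choose the plateau where butyrylcholinesterase is suppressed and acetylcholinesterase is spared.

Next, hold temperature and pH constant, and make acetylthiocholine fresh, typically at 1 mM. Let plasma react with DTNB for 10 minutes before adding substrate so that its thiols don't inflate the rate. Read paired inhibited and uninhibited triplicates on the same plate, and subtract spontaneous hydrolysis. Avoid haemolysis and spin out platelets carefully, especially for rat samples, since both add acetylcholinesterase.

Put frozen single-use aliquots of pooled dog and rat plasma on every plate, and run them for five days before the study. If total activity drifts, look at temperature and substrate. If only the ratio moves, look at the inhibitor. A between-day CV under 10% is a reasonable target.

If the scatter is mainly in the smaller fraction, usually acetylcholinesterase in dog, read for longer to get a better slope. Should the split stay noisy, cross-check with BW284c51 or measure butyrylcholinesterase directly with butyrylthiocholine. In the study itself, balance treatment groups across days and keep each animal's samples together.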